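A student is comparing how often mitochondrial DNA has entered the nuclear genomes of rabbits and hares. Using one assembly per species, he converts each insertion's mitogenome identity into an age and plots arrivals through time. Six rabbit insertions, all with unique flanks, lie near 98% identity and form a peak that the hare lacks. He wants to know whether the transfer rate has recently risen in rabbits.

**Question 1. Could the peak appear without any change in rate?**

Yes. If the rabbit assembly took bases from reads of true mtDNA, insertions near 90% identity could rise to 98%. Their ages would shrink roughly fivefold, moving old events into the youngest bin. Unique flanks offer no protection. The mechanism has not been directly shown and most loci are sound, but a handful could create this peak.

**Question 2. How can he tell?**

He should find all six loci by their flanks in separately built rabbit and hare genomes, then tabulate each copy's identity against a single mitogenome repeated end to end. Orthologues should score almost alike. Any copy standing several points higher needs reconstruction from raw long reads that reach into its flanks. The hare's insertions deserve the same treatment.

**Question 3. What belongs in the rate calculation?**

Only corroborated sequences should be dated and counted per time interval, with ranges on their ages. Unresolved loci are listed separately as possibly much older. A recent rise becomes plausible if the high identities recur independently and hares have clean empty sites.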